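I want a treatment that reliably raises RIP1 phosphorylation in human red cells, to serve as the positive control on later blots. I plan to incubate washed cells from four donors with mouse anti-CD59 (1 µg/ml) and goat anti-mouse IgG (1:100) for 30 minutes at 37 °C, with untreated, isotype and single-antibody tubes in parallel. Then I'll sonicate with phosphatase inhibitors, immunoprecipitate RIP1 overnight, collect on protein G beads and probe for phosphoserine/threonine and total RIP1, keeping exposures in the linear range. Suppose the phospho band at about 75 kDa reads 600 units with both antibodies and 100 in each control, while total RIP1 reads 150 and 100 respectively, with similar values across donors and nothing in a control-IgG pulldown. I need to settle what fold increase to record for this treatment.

The phospho signal rises sixfold, but the treated lane also contains 1.5 times as much RIP1. Mature red cells cannot synthesise protein, so that difference most plausibly reflects extraction, immunoprecipitation or loading. With both signals in the linear range, the appropriate comparison is 600/150 against 100/100, which gives four.

One concern is that the treatment antibodies remain on the cells and can be collected by protein G. They could bring down associated proteins, and incompletely reduced IgG can run near 75 kDa. To account for the increase, such material would have to supply about 450 of the 600 units. A signal that large would also appear in a control-IgG pulldown of doubly treated lysate, so that is the lysate to use for this control. An empty pulldown there, together with baseline single-antibody tubes, makes this explanation unlikely.

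Another possibility is that clustering any abundant surface protein would produce the same response. The isotype tube does not exclude this, because an isotype antibody does not coat the cells. It would matter for a claim about CD59-specific signalling, but a positive control only needs to raise RIP1 phosphorylation reproducibly. Even an entirely general response to clustering would serve that purpose and leave the number unchanged.

The value to record is an approximately fourfold increase in phosphoserine/threonine signal per unit of immunoprecipitated RIP1, relative to the controls, after 30 minutes at 37 °C with 1 µg/ml anti-CD59 and 1:100 secondary antibody. The ratio should be calculated for each donor and then summarised, with sixfold noted only as the uncorrected band intensity. Given its consistency across four donors, the treatment is a suitable positive control for later blots using this immunoprecipitation and detection method.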